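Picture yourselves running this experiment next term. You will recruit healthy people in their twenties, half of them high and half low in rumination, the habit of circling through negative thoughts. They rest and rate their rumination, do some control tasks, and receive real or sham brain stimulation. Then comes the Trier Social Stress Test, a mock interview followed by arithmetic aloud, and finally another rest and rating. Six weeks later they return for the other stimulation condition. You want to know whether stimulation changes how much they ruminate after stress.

You will be tempted to subtract one visit from the other. But in healthy young high ruminators on this schedule, roughly four in ten rise reliably above that opening rating the first time, and almost none do the second time. Low ruminators also show fewer increases, from a lower start. Hearts still speed up and people still feel stressed, so your routine checks won't warn you.

About a third of the high ruminators actually finish visit two reliably below where they began. Don't call that relief. With visits pooled, their average dips before the stressor and climbs back afterwards, although we can't yet say that of second visits taken alone.

So pilot both visits. First, collect ratings after matching seven-minute rests, one at the start and one after stress, and take another rating right before the interview. You now have two baselines.

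Second, compute each person's reliable change index against each baseline. That is (post − pre) / (SD × √(2 × (1 − r))), with SD the baseline standard deviation and r the scale's reliability. Hold the denominator fixed across visits.

Third, for each visit and trait group, tally who is above 1.96, who is below −1.96 and who is unchanged. Noise supplies about 2.5% at either end. Plot the raw scores as well.

Now decide. Similar rises at both visits support a repeated design with order modelled. A rise only from the later baseline means you report both results, mention that this rating didn't follow rest, and don't announce failure. If only visit two has no mean rise and chance-level increases on both baselines, move to one exposure and redo your power calculation.

Should a crossover be unavoidable, counterbalance it, prespecify a first-visit comparison, and budget for just 2–5% rising reliably above the early baseline on their return. Otherwise, choose parallel groups.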